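Ten micromolar BAPTA-AM, the customary dose, can stop cells clearing damaged mitochondria. The drug binds calcium, so this looks like a specific calcium requirement. But that dose also halts general cellular recycling, which clearance needs. What I take from this is that a side action, pushing the same way, gets booked to the intended target.

Now for my own assay.

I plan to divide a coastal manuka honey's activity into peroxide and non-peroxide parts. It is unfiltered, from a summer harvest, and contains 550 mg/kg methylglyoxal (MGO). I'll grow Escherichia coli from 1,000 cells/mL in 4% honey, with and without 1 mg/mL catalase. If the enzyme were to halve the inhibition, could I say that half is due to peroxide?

My half would also rest on one reagent at one conventional dose. Catalase matches the drug, and MGO inhibition matches the recycling pathway, since catalase can blunt that too. Whether it binds MGO or removes peroxide involved in MGO's action is unproven. Either way, I could overrate the honey's own peroxide and underrate everything else.

The mitochondrial problem can be handled by finding a cleaner dose. I know of no guaranteed clean dose of catalase, so I must measure the side action. I'll run artificial honey with 550 mg/kg MGO at 4%, with and without enzyme. Dilute manuka mostly stretches lag, so I'll score delays from 24-hour curves. Let D be the honey's delay, P the hours catalase removes from it, and R the hours it removes from the MGO control. I'll report a peroxide share roughly between (P − R)/D and P/D, noting that the adjustment is unvalidated. If P doesn't clearly exceed R, I'll claim none.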